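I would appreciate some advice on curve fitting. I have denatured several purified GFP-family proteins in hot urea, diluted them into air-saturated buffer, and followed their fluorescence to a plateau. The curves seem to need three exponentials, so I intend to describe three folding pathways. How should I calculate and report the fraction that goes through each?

Test the third phase before calling it folding. Chromophore maturation can appear without any deliberate reduction, typically as 10–20% of GFP recovery at around 0.02 min⁻¹.

Keep all three rates free. Repeat each variant's denaturation with 5 mM dithionite, dilute into dithionite-free aerated buffer, and fit the reoxidation with one exponential. Where that rate matches your slowest, divide the two faster amplitudes by their sum, and report A3/(A1 + A2 + A3) as maturation. Otherwise, investigate trapping or aggregation. Since agreement is circumstantial, confirm that the phase needs oxygen.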